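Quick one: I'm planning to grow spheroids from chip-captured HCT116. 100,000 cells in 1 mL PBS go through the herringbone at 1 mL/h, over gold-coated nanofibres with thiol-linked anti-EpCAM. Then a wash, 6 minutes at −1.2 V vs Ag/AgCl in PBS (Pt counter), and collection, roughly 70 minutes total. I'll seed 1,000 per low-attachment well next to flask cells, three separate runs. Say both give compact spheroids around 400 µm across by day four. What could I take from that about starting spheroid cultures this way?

You could take it that captured and released HCT116 start spheroids about as well as flask cells do, reproducibly across three runs.

What could undo that is injury from the flow or the voltage. At 1 mL/h in a typical herringbone channel, shear is roughly a few dyn/cm² or less, which these cells tolerate easily, as they do 70 minutes in PBS. The release step deserves more thought, because −1.2 V can raise the pH and make some peroxide near the gold while it detaches the thiols. However, most of the potential drops within nanometres of the electrode, the phosphate limits the pH shift, and the cells leave after six minutes.

Your result would also test for that damage directly. A compact 400 µm spheroid holds very roughly ten thousand cells or more, so getting there from 1,000 in four days takes close to normal growth. If half the seeded cells died or stopped dividing, you would expect a diameter nearer 320 µm, probably with loose debris around it. A small loss could go unnoticed, but damage serious enough to spoil the culture would not give you matching spheroids.

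So the straightforward reading holds. Capture and electrochemical release leave HCT116 fit to aggregate and grow, and seeding 1,000 released cells per well is a workable way to get spheroids of the usual size by day four.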